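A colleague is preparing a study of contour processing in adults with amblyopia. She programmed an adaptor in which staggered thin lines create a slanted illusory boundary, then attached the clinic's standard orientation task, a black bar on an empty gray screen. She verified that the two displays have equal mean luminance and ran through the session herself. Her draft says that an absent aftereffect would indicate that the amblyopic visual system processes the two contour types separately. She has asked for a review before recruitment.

Most people would reach for the standard bar on gray, because it looks like the cleanest possible probe. However, it discards the lines that filled the adaptor. Aftereffects diminish across dissimilar backgrounds regardless of matched luminance, and transfer can approach zero in normal vision too. She could attribute to amblyopia something her display caused.

The essential revision is to present the bar on top of lines like the inducers. They should have the same orientation, thickness, separation and luminance, within an unchanged field and aperture. She should eliminate the stagger and position them halfway between the adapting lines.

Three further displays make that condition interpretable. One removes intersections by leaving a channel about 0.5° wide for a 0.1° bar, with endpoints scattered by up to 0.3° to avoid creating a boundary. Another uses short segments perpendicular to the inducers, matching the channel version in summed length and scattered so that gaps give no tilt cue. The third is her gray screen. All need the same mean luminance.

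Every participant should complete unadapted trials on all four, plus counterbalanced adaptation blocks that include a real-bar adaptor for reference. She should fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar tilt. Subtracting each display's baseline b from its adapted b removes additive biases from the lines. Matched and mismatched shifts can then be compared within individuals.

The slope a deserves attention, because nearby lines may make the bar especially difficult for an amblyopic eye. If feasible, she should also pair two adapting backgrounds with both test backgrounds. An advantage for both matches points to similarity, whereas a peak for a salient adaptor and faint test points to salience.

The supporting samples are small, and she cannot assume that they generalize to patients. She should pilot both patients and controls, keeping the bar black.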